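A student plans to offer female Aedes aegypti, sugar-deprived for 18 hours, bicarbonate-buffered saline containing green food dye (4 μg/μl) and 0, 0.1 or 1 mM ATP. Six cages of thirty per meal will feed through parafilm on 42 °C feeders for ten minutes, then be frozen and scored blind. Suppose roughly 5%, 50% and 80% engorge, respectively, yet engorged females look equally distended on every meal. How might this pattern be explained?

I see two things being measured here: whether a female commits to a meal, and how much she takes once committed. Warmth draws her to probe, and taste neurons on the stylet then detect ATP, which normally signals blood cells. Stopping depends largely on abdominal stretch. Those separate controls could produce this pattern, but if that reading proved wrong despite clean controls, where would the error have entered?

I would look first at the scoring. If engorged means visibly swollen, the females in that category must look similar, and blinding cannot remove that circularity. To overturn the interpretation, many supposed non-feeders would need to hold substantial partial meals that grow with ATP dose. The green dye should make such meals obvious, though, and undisturbed females generally either sample a little or fill up. Inspection could miss modest volume differences, but hardly a severalfold one.

Next I wonder whether timing could level out different meals. Females begin excreting saline quickly, but filling takes only a few minutes, whereas clearing most of the load takes far longer than this assay. Prompt freezing after ten minutes should preserve large differences, and only late starters should be interrupted. Heat, dye and hunger are shared by all groups, and the 5% response without ATP shows that they do little to trigger engorgement by themselves.

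I would therefore explain the result as a largely all-or-none feeding response. ATP raises the probability that a female crosses her threshold for sustained pumping, with about half doing so at 0.1 mM and most at 1 mM. Once started, she feeds until stretch feedback stops her at roughly the same volume, even if she is one of the few that accept plain saline. Recording dyed but unswollen females separately would document this, and weighing would be needed only to claim precisely equal meal sizes.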